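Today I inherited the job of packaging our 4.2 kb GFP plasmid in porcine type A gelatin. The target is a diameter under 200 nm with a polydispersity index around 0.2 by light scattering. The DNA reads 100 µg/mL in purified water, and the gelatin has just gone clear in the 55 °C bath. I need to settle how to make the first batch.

Using the gelatin straight away is tempting, but I would get uneven particles at more than twice the size. Even room temperature beats hot mixing. I'll let both liquids settle at 37 °C, add the plasmid to an equal volume of gelatin, and vortex flat out for a minute. Gelatins differ, so I'll confirm the temperature effect by sizing ours.

The bath can stay on for afterwards. If the finished particles need stabilizing, I'll give them half an hour at 55 °C and five minutes at 0 °C, four times over, with no crosslinker.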